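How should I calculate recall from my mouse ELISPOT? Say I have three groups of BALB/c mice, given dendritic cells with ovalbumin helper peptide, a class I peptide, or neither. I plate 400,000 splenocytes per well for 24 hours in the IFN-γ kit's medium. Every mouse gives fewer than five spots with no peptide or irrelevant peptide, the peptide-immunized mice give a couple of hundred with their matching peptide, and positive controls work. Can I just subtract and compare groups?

Yes, ordinary subtraction is right for these counts.

The time to question a kit's medium is when no-peptide wells run high, which can happen in some animals of just one immunization group. Such counts can be mistaken for proof of activation in vivo, and subtracting them can understate recall. Your no-peptide counts are below five in every mouse, including all those given the helper peptide. Even if each of those spots came from a peptide-specific cell, you would lose only a few from a couple of hundred.

For each animal, average the matching-peptide wells and subtract the average of its own no-peptide wells. Multiply by 2.5 to convert from spots per 400,000 cells to spots per million. Treat the mouse as the unit of replication when comparing groups, and show the individual values. List each animal's no-peptide and irrelevant-peptide counts alongside, so that readers can see the response is specific.

Keep the kit medium and go ahead with your group comparison.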